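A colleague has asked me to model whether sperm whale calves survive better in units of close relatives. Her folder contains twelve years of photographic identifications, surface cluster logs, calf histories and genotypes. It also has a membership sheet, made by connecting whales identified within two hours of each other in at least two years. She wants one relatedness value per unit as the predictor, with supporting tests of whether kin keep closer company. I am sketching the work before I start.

Links in a pooled sighting record can be gained but never lost. Two families that came together late will therefore appear as one from the start, perhaps joined by too many links for a bridge check to notice. A calf raised among close kin would then receive a relatedness value diluted by whales it hardly met. I need each unit's history before I can trust the predictor.

1. I'll regard the sheet as provisional and review it blind to genotypes and survival.

2. For each unit and adequately observed year, I'll calculate the half-weight index, 2x/(a+b). Days in one coordinated surface cluster, within about 40 metres, give x. Each whale's identification days give a and b.

3. I'll divide those networks by eigenvector-based modularity. Scores beyond about 0.3 suggest real subsets, though absolute eigenvector values below 0.1 leave individuals uncertain. Poorly observed years remain unresolved.

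4. I'll tally the subsets' annual days together and apart. If they move from separation to sustained, near-constant company, they stay distinct units with a merger date, which tells me which calves were born before it. If they merely drift in and out, they remain one unit with labelled modules.

5. I'll calculate mean relatedness per unit and test relatedness against membership by matrix permutation.

6. Where every adult female is genotyped, I'll permute association against relatedness, using periods in the same cluster divided by periods with both whales identified. I'll use both two-hour and daily periods, leave zero denominators missing and exclude only pairs of mothers and their dependent calves. Small units will tell me little.

7. I'll check whether modules match genetic mother-offspring clusters, and rerun any between-unit test without merging pairs.

Only then will I fit survival. The evidence for telling mergers from fluctuation is slim, with no validated cutoff, so the kinship tests and survival model each get pooled and split versions. If they disagree, my colleague needs to see both.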